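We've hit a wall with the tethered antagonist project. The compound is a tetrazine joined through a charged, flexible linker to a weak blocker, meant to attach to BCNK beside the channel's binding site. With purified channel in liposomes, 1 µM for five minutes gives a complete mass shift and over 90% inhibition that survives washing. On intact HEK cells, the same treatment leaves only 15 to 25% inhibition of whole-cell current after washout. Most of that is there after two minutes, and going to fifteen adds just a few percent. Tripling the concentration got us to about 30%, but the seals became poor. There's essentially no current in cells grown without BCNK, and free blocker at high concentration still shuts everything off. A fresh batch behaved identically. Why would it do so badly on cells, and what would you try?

My best bet is that most channels never get the compound attached. On live cells, BCNK labeling with charged tetrazines can give a burst of a minute or two, then a slow crawl that leaves most sites unreacted, even when purified protein reacts fully. The glycocalyx may hinder access, though that's unproven. More time, warmth or compound adds little, and more compound can harm cells. This behavior comes from dyes and varies between labs, so check it for your compound.

Next likeliest is that it attaches but blocks poorly. Voltage, competing ions, gating state or glycans could weaken a tethered blocker, while concentrated free blocker would still win. BCN may also have degraded during expression, or unlabeled channels from inside may replace blocked ones during washout. All this assumes an extracellular site, so if yours faces the cytoplasm, try inside-out patches first, since your charged linker will barely cross membranes.

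To separate these, treat with compound or vehicle, wash, and isolate surface channels by biotinylation. Measure the attached fraction by mass shift, or by a gel shift with a bulky PEG tetrazine after solubilizing, which reveals unreacted BCNK. Attachment near 20% would explain your inhibition. Loss of tetrazine dye staining on cells can't prove complete attachment, since the dye may miss the same channels. Also record one cell continuously through application and washout, since block that fades over minutes suggests replacement.

If attachment is incomplete, try a neutral linker or a more exposed neighboring position, shorten expression and use fresh BCNK, remeasuring each time. If it's complete, vary the holding potential and match the liposome ions where possible, then try longer linkers. For replacement, record immediately at room temperature.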